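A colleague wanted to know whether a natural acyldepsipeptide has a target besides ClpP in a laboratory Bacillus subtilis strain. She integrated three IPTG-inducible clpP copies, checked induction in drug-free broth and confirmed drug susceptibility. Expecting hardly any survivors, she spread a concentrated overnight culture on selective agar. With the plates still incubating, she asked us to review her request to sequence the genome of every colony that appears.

A resistant colony from such a strain can have just one damaged clpP copy. Subunits from all loci mix, so a commonplace assembly defect can lock wild-type protein into inactive complexes. Her four copies may give the same resistance frequency as one. At 10⁻⁶, plating 10⁹ cells would yield about 1,000 colonies.

Neither of her checks demonstrates masking. Susceptibility says little about escape, and drug-free broth misses induction of the native promoter, whose output can dwarf the inserts. She should compare ClpP levels in parent and derivative, with and without IPTG, each with and without drug.

We recommend a pilot of both strains from independent cultures, at 10⁷ to 10⁸ cells per plate. She should measure isolates' minimal inhibitory concentrations over a wide range, using inocula well below the reciprocal of the resistance frequency. High values suggest the most expressed copy, and intermediate values suggest weaker ones. Only isolates with every copy and promoter intact on separate sequencing merit genome sequencing, and there may be none.

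The precedent is limited, but an unchanged pilot frequency would call for redesign.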